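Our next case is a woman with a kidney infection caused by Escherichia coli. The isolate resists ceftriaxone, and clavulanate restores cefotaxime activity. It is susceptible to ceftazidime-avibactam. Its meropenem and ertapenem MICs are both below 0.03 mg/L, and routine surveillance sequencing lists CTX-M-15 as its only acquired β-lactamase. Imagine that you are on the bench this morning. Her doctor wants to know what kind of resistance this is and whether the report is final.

You may remember that a susceptible ceftazidime-avibactam result can mislead us. That happens when we use it to dismiss class B enzymes in a carbapenem-resistant organism, because some producers look susceptible at the zinc levels in our media. Now look at this patient's isolate. It is fully sensitive to carbapenems, and sequencing found no class B gene, so there is nothing for a zinc shortage to hide. Take the ordinary reading. Call it an ESBL producer, release the susceptibilities as measured, and tell her doctor that the report is final.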